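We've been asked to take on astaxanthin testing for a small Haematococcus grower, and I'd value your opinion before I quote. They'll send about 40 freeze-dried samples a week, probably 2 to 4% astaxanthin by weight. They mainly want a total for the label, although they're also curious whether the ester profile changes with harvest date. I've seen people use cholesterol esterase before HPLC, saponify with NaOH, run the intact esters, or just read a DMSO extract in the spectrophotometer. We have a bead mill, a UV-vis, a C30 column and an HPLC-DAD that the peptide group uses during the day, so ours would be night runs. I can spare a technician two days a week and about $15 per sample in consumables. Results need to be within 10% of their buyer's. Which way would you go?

I'd use cholesterol esterase followed by overnight HPLC. It's the usual industry approach, so it's the likeliest to match the buyer. Get their method before quoting, including whether they count cis isomers and report free astaxanthin equivalents, since definitions alone can use up your 10%.

Bead mill about 25 mg in acetone, keeping it cool, and re-extract until the pellet is pale, because unbroken cysts are the main cause of low results. Make up to 25 mL and dilute tenfold. Mix 3 mL with 2 mL of 50 mM Tris at pH 7 and about 3 units of enzyme, then incubate for 45 minutes at 37 °C. Extract into petroleum ether, dry under nitrogen, redissolve and run on the C30 at 474 nm. Check that the ester peaks have gone, and sum the trans, 9-cis and 13-cis isomers using the buyer's response factors.

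Two batches of 20 should fill your technician's two days, and each needs about 14 hours of HPLC time at 30 minutes per injection, including standards and controls. I'd budget roughly $8 to $12 per sample, but price the enzyme first. Keep aliquots of one well-mixed powder at −80 °C as a control for every batch.

The DMSO reading is better if the buyer uses it or labor gets tight. It includes other carotenoids and tends to read high, so calibrate it against HPLC across harvest dates. NaOH is cheap, but readily oxidizes astaxanthin, so I'd only use it cold and under nitrogen if enzyme were unavailable. Intact esters are awkward to total accurately but answer the harvest question, so offer monoester to diester ratios on a few leftover extracts as a paid extra.

Make the quote conditional on a comparison of eight to ten samples split with the buyer's lab, reported on the same moisture basis.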